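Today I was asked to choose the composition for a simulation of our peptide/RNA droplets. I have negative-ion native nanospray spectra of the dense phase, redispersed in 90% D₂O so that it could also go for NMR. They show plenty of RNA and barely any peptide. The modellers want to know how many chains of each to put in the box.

An RNA-rich box would be premature. Heavy water can nearly erase peptide anions while sparing RNA, apparently by scattering their signal among sodium adducts. First I'll spray a matched H₂O preparation, with the same concentration and tip size, recording both polarities for both samples. If the peptide returns mainly in negative mode, the solvent hid it. Tips near 1 µm, ammonium acetate or in-source activation should then restore some signal. Since peptide can itself mask RNA in H₂O, I'll take the chain ratio from quantitative NMR.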